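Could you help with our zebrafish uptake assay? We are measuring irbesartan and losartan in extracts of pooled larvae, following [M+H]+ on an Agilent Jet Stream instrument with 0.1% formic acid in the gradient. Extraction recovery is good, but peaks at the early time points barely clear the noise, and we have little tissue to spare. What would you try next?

Your peak areas reflect how much drug ionizes in the spray, which depends heavily on the eluent. Formic acid seems natural for [M+H]+, yet on Jet Stream most sartans can respond about tenfold better with 1 mM ammonium fluoride instead. Try that substitution first. Run replicate 2 µL injections of a 5 ng/mL standard under both conditions, flushing between them and widening retention windows. Divide each drug's mean fluoride area by its mean formic acid area. The estimate is class-specific and thinly documented, so confirm improved signal-to-noise in spiked larval extract.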